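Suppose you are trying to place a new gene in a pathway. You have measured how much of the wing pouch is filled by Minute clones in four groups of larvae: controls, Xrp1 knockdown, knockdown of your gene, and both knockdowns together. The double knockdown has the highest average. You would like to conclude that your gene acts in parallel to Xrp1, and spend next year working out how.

Make all four comparisons within one sex before you draw that pathway. If you didn't record sex, repeat the experiment with sorted larvae, heat-shocking all four groups together.

Why? Minute cells fill considerably less of the pouch in males, and that stays true when Xrp1 is knocked down. Each of your averages is the male fraction times the male mean, plus the female fraction times the female mean. Pick extra females for the double knockdown, and you get an apparent additional rescue with no second pathway behind it.

You might blame an X-linked FLP, but the gap survives with autosomal FLP, and neutral clones don't show it. We don't know the mechanism, and the evidence is from one lab, so check brothers against sisters yourself.

Next, measure death. In full-depth stacks, score the fraction of losers dying within two cell diameters of winners, and score clone centres separately. Border death shows no detectable sex difference. If the double knockdown adds area without further lowering border death, investigate growth before proposing another killing pathway.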